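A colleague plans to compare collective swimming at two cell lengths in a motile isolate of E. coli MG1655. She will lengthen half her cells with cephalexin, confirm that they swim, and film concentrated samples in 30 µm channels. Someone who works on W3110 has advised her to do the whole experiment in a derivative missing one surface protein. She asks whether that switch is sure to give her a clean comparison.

Yes, the advice is worth taking if her cells clump, but it is no guarantee in MG1655. The derivative is Δflu, which lacks Antigen 43, and its record of successful use is in W3110. In wild-type W3110, cephalexin can cause far more clumping than usual, so an unchecked comparison can mistake adhesion for a length effect. Whether that increase involves Antigen 43 is untested, and envelope changes or slight lysis could also explain it.

Her swimming test will not exclude clumps. She should wash treated and untreated cells the same way, bring both to her top volume fraction, and count lasting clusters under the microscope throughout a full session. If both stay dispersed, she can keep her isolate. If either clumps, she should try Δflu at both lengths and recheck dispersal and swimming. Should that fail, she can try removing debris or lengthening cells without cephalexin.

Doubled length weakens collective motion in W3110 Δflu at her channel height. For MG1655, she should measure the trend herself, using dispersed suspensions at equal volume fraction.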